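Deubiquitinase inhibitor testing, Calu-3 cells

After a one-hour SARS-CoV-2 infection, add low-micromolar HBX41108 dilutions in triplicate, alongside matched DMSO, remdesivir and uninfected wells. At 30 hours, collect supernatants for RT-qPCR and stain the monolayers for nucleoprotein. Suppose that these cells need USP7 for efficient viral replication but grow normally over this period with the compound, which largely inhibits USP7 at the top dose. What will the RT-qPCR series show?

Your supernatant RT-qPCR will measure viral RNA released over 30 hours, plus whatever remains from the inoculum. Adding the compound after the first hour leaves initial entry largely unaffected, but gives it ample time to act on replication and subsequent spread.

One concern with a host-directed inhibitor is that sick or dying cells make less virus, which can look like antiviral activity. To explain a substantial fall in RNA, however, the compound would have to cause considerable cell loss or metabolic impairment. You specify that the cells grow normally with it over this period, so general toxicity is an unlikely explanation. The stained monolayers will also let you see whether nucleoprotein declines while the cell layer remains intact.

Residual inoculum could also set a floor under the measurement, because RT-qPCR detects input RNA as readily as progeny. It would hide the effect only if it approached the amount produced in the DMSO wells. With the usual removal of inoculum and washing, 30 hours of replication in Calu-3 cells should put those wells well above it, and remdesivir will show how much suppression you can resolve.

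You should therefore see a dose-dependent fall in supernatant viral RNA, with Ct values close to DMSO at ineffective concentrations and highest at the top dose. Each tenfold reduction corresponds to about 3.3 additional cycles. The size of the fall depends on how strongly replication relies on USP7, so it need not match remdesivir. Uninfected wells should be negative, and nucleoprotein staining should decline broadly in parallel. Under your assumptions, this is a real antiviral effect, although the inhibitor series alone would not prove that USP7 is the only target involved.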